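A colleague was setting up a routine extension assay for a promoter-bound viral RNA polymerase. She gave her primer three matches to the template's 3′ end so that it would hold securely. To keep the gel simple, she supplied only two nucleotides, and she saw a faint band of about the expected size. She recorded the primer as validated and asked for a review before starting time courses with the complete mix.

The primer has not yet passed the test that matters, which is extension in the presence of the nucleotide matching the template base at +1, the incoming nucleotide site.

Some polymerases fix that base in place and sequester its neighbour. A primer designed to pair with both sits badly, and its weak activity can disappear when the matching nucleotide is added. Competition is the likely cause, though it has not been measured directly and the evidence covers only one enzyme.

She should identify the +1 base in a pre-initiation structure and make a primer ending opposite it. If there is no structure, she should compare her current primer with a two-match version. Each needs three lanes: a mix that permits extension but lacks the +1 nucleotide, that mix with it restored, and all four. If the band is lost instead of lengthened, she should reduce the overlap.

A dinucleotide complementary to template bases 1 and 2 will check enzyme activity. A blank no-primer lane cannot settle that, because active enzyme may make nothing detectable unprimed.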